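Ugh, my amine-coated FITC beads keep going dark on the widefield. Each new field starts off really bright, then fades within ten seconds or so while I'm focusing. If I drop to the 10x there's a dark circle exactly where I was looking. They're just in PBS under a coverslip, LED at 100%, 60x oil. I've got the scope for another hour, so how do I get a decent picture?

That's photobleaching, and the dark circle is where the 60x has burned out the FITC. The rest of the slide should be fine, so the trick is to photograph beads that haven't seen the light yet.

Turn the LED down to 5 to 10% and focus using the camera, or in brightfield if you can see the beads. Then switch the light off, move a couple of fields over and take a single shot without live view. Start at 100 to 300 ms and adjust until the brightest beads reach about two thirds of the histogram. Have the software light the LED only during exposures, and close the field diaphragm to just outside the camera's view. If the image is dim, try 2 by 2 binning or more gain before adding power. Choose beads stuck to the coverslip, as they won't blur, and amine beads usually stick to plain glass within minutes.

That will probably be enough. If they still fade, spend five minutes making a fresh slide with a borrowed non-setting antifade such as Vectashield or SlowFade, using about 1 µL of beads to 10 µL of mountant. Skip the hard-setting kinds today, since they need hours to cure. If nobody has any, bicarbonate or Tris buffer at pH 8.5 makes FITC somewhat brighter, letting you use less light.

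If you're comparing brightness between samples, keep the settings identical and use only the first exposure from each field.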